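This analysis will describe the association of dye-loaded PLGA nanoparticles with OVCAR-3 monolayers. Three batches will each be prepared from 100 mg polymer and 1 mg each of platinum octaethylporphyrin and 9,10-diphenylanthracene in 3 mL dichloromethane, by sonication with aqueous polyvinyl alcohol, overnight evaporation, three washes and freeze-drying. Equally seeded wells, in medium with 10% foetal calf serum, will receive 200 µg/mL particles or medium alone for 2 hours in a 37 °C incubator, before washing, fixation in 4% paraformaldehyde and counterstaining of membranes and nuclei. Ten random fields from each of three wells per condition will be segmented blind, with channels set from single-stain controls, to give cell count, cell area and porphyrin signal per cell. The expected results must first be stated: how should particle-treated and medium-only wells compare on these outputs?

I first wonder whether the particles could injure the cells enough to alter their number or area. Each dye is about 1% of the formulation, so 200 µg/mL particles carries roughly 2 µg/mL of each. Both are very hydrophobic and should remain largely inside the polymer over two hours. PLGA is well tolerated at this dose in serum, and evaporation, washing and drying remove most solvent and free polyvinyl alcohol. To change these outputs, toxicity would have to cause rounding or detachment within two hours, which is unlikely with so mild an exposure.

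The porphyrin can generate singlet oxygen, so I also consider phototoxicity. That needs appreciable light while the cells are alive, but the incubator is dark and imaging follows fixation. Brief handling under room light should matter little.

Could oxygen instead quench the porphyrin's phosphorescence and hide the particles? It may dim the emission, but glassy PLGA restricts oxygen access, and quenching would have to be nearly complete to erase the contrast with untreated cells.

I therefore expect cell count and cell area to be essentially the same in treated and medium-only wells. Porphyrin signal per cell, near 645 to 650 nm, should be clearly higher with all three batches, probably punctate and variable between cells, while controls show only background. That signal represents association, including both surface-bound and internalised particles.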